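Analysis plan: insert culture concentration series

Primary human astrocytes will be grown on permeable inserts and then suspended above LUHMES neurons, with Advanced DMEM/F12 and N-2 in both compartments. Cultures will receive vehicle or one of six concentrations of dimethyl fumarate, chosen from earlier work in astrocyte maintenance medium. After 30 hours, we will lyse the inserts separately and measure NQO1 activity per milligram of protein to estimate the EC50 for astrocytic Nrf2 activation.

Fold induction depends on room above baseline, and Advanced DMEM/F12 can itself push astrocytic Nrf2 to an apparent ceiling. Every concentration could read about 1-fold, regardless of replication. We will therefore first expose astrocyte-only inserts to vehicle or 40 µM dimethyl fumarate in maintenance medium, the planned medium and Neurobasal/B-27. Vehicle activity well above maintenance levels, with little further induction, will prompt a change of base before any supplement is removed. Neurobasal/B-27 is our first choice, but support for it is limited, so we will confirm differentiation and co-culture induction before fitting curves.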